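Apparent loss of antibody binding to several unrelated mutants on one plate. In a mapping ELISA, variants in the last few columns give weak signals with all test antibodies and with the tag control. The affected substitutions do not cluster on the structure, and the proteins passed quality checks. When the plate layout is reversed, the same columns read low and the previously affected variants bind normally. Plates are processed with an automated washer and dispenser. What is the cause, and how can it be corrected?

This is a position artifact, most likely from the dispenser or washer, since the weak signal stays with the columns.

1. The dispenser may be running low or drawing air late in the pass. Dispense dye and read the absorbance, then prime fully and load the dead volume plus 15% extra.
2. The washer may be leaving buffer behind or aspirating too harshly. Inspect residual volumes, clean the pins, and check head height and leveling.
3. Late columns may dry out or develop for less time. Refill promptly, and add substrate and stop solution in the same order and at the same pace.

If unsure, run uniformly coated plates, replacing one instrument at a time with hand processing. Then repeat the affected variants in scattered positions rather than normalizing weak wells to the tag.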